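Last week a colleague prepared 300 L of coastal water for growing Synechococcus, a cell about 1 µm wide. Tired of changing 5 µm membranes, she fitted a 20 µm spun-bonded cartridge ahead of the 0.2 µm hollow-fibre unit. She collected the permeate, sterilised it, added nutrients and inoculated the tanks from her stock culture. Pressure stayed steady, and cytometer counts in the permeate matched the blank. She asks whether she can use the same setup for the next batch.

She can keep it. A fibrous cartridge becomes a problem when the small cells you want must pass through it, because the fibres can hold back a large share of cells far below the rating. Her Synechococcus came from a stock culture and went in after filtration, so they never met the cartridge. Her product is the water, and any native cells caught early would have been removed by the hollow fibres anyway.

The cartridge should therefore be judged on the ordinary grounds of whether it protects the fine filter, maintains flow and lasts for a batch at reasonable cost. Steady pressure suggests that it coped with the load, and permeate counts at blank level show that the final filter was doing its job.

For the next batch, she should flush the cartridge, log pressure and flow, and check the permeate against a blank before sterilising and inoculating as before. She should replace the cartridge at the maker's recommended pressure drop or service interval. There is no reason to move to a coarser rating.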